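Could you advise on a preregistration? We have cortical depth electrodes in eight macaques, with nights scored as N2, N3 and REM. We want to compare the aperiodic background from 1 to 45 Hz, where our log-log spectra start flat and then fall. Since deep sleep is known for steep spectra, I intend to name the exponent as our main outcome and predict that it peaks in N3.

Make knee frequency your primary outcome. Fit log10 P(f) = b − log10(k + f^χ), plus peaks, and compare k^(1/χ) between stages within animals. Predict the lowest knee in N3 and nearly equal χ in all three stages. An earlier bend steepens a fitted line without changing χ, so neither N3's steep broadband slope nor REM's steep 30–45 Hz slope predicts this exponent. These expectations rest on limited human intracranial evidence, so check them in your macaques by plotting each animal's knees and testing χ against a preregistered equivalence margin.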